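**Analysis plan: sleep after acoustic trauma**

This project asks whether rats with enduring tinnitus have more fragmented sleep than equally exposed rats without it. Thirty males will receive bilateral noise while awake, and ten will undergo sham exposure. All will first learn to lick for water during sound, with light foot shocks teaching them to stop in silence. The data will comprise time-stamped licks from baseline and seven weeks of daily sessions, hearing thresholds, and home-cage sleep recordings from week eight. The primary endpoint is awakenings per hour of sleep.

**Central requirement.** Each animal's shock schedule and current will remain identical before and after exposure, including in shams. Unpunished testing would loosen suppression and carry unaffected rats across the baseline threshold, blurring the sleep comparison. Restricted punishment keeps controls stable, and tinnitus-like licking can continue despite it.

**Sessions.** Approximately 200 sound trials from five frequency bands will be randomized with 50 silent trials, each lasting eight seconds. Only sound licks will be rewarded, at one reward per three licks. Shocks will last one second at the minimum current that breaks spout contact, normally 0.25–0.75 mA, and will never occur in the first two seconds of silence. From final training onward, they will follow at most half of silent licks, with ceilings of two per preceding band and ten per session.

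**Classification.** We will remove lick-free runs that open with a sound trial, because inactivity resembles suppression. For each preceding band, the score will be silent licks divided by retained silent trials. The threshold will be the upper limit of four stable baselines, expected to be near one. Rats consistently above it in at least one band throughout weeks five to seven will be positive. Early scores will not count, since nearly all exposed animals initially qualify.

**Quality checks.** We will require shams to remain within threshold, sound licking to be unchanged, and hearing to be similar in positives and negatives. After sleep recording, negatives will be tested three hours after intraperitoneal salicylate at 350 mg/kg, with a saline control. A rise in silent licking that subsides within five days will show that they can still respond.

**Comparison.** We will estimate the difference in awakening rate between positive and negative exposed rats, with a 95% confidence interval. Shocks received will be reported by group, since positives may incur more and this could affect sleep.

**Limits.** The labels do not independently establish tinnitus. Because apparent remission could be relearning, we will repeat the comparison without rats whose status changed late.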